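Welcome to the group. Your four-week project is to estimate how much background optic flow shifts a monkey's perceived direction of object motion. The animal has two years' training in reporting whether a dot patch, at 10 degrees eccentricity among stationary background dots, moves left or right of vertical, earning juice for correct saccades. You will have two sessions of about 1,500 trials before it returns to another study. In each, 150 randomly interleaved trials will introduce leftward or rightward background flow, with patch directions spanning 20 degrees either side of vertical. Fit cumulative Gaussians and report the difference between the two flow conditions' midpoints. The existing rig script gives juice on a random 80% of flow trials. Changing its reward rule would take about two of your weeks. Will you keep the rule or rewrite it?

Let's start with what the rule could teach the monkey. Juice on flow trials is unrelated to its choice, so it could learn that effort is pointless whenever the background moves. But those trials are only 10% of each session, 300 altogether, and the other 90% keep reinforcing a two-year habit. That would worry us over months of testing, but much less over two sessions.

Could random juice shift the midpoints? It favors neither answer, and any general side preference largely cancels when we subtract interleaved conditions. Rewarding the true screen direction would be less neutral, because we would penalize the animal precisely when it reported the illusion. Rewarding the perceived direction would require the number we are trying to measure.

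We could still get tidy curves with the wrong meaning if an animal trained on stationary backgrounds stopped judging the patch once the background moved. Guessing or simply following the flow should show up as flatter curves and poor performance at the extreme directions, and the stationary trials give us a free reference. A subtler choice bias could escape that comparison, but a new reward rule would not separate it from perception either.

As for precision, we have about 150 trials per flow direction. That should reveal a shift of several degrees if the animal's threshold is also several degrees, and rewriting would spend half our project without adding a trial.

So we keep the existing rule, and I am confident of that for an exposure this brief. When we fit the data, we will compare slopes and lapse rates between flow and stationary trials in each session before reporting the midpoint difference.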